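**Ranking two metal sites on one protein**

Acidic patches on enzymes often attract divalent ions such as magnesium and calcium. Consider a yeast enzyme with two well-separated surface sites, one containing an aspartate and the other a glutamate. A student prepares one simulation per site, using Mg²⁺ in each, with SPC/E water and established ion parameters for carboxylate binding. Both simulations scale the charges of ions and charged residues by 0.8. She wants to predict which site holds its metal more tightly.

Before subtracting binding free energies, ask whether the model treats the two sides evenly. It may fail to do so when one side involves calcium and the other magnesium, because a factor of 0.8 can underbind calcium and tilt the comparison by roughly 3 kJ/mol. The student has magnesium on both sides. Her common factor is suitable, and the ordinary calculation applies.

First, she confirms that each box is neutral and runs well-tempered metadynamics. She biases the distance from the ion to the site's carboxyl carbon together with its water coordination number, because distance alone samples dehydration poorly. The switching radius should give six waters in bulk, and direct contacts with oxygen should lie near 0.21 nm.

Second, after repeated binding and unbinding, she reweights each run to obtain the bound and unbound populations, Pb and Pu. The standard free energy follows from

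ΔG° = −RT ln(Pb/Pu) − RT ln(Vu/1.661 nm³) + RT ln(γion·γsite/γcomplex).

Here Vu is the volume available to the unbound ion, which may differ between the sites. In dilute solution, the activity coefficients follow log₁₀γ ≈ −0.52z²√I, where z is charge and I is ionic strength.

Third, she tests her definition of binding. She starts with an ion–carbon distance below 0.4 nm, then widens it to see whether including solvent-shared pairs changes the order.

Fourth, if she restrained the backbone, she repeats the work with another conformation, since magnesium affinity can be sensitive to site geometry.

Finally, she subtracts the two values and estimates the uncertainty from independent runs. The site with the more negative ΔG° is the predicted stronger magnesium site, provided the gap survives these checks. A gap of only 1–2 kJ/mol is best reported as unresolved.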